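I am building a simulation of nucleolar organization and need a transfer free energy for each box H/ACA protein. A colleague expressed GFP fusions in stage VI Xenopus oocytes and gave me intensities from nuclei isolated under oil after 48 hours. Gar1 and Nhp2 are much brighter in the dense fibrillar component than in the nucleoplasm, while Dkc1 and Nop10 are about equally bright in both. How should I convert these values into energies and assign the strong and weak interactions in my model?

Do not assign weak interactions to Dkc1 and Nop10 from these images. The conversion is ΔG = −RT ln K, but K must be an equilibrium concentration ratio. Your colleague measured how much new protein joined preexisting nucleoli in two days.

Both proteins are true residents, yet their tagged forms fail to accumulate detectably in oocytes. Probably the endogenous copies fill a limited number of stable cores and rarely exchange. Entering K ≈ 1 would give an energy near zero, and your simulation would leave the core of the complex spread through the nucleoplasm.

1. Mark those two parameters as undetermined. Ask for a blot to confirm that the fusions are intact. Gar1 already shows that the injection and imaging worked.

2. Have the same constructs expressed in embryos, where cells keep making new complexes. Try 100–500 pg of mRNA at the one- or two-cell stage, reduce it to the lowest clearly visible dose, and image after gastrulation, about a day later. Raising the oocyte dose is unlikely to free any sites.

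3. Include all four proteins and a fibrillarin marker, so that your parameters describe one cell type. Expect Dkc1 to accumulate. Treat Nop10 as a pilot, since its behavior in embryos is not established.

4. In unwashed nuclei, calculate K = (compartment intensity − background) / (nucleoplasmic intensity − background).

5. Check whether K changes with time or expression level, and photobleach enriched nucleoli to see whether the signal recovers. Slow exchange is an inference from thin, qualitative evidence, and enrichment in embryos does not itself prove equilibrium.

6. Convert only ratios that pass these checks, using the gas constant R and absolute temperature T, and call the results apparent energies. Represent a subunit that accumulates but barely exchanges as part of a preassembled particle.

If the model must describe oocytes specifically, constrain it with measurements of endogenous Dkc1 and Nop10.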